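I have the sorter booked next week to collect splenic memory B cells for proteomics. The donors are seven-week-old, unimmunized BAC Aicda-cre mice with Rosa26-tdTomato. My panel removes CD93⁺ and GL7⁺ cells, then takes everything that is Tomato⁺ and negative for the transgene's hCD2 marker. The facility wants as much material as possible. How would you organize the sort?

Measure Tomato in transitional T2 cells before you collect anything. For each pilot mouse, divide their labeled fraction by that of mature non-germinal-center B cells. This roughly gives the share of labeled mature cells marked during development, assuming unchanging labeling and equal survival. In donors this young, it may be most of them. Findings elsewhere are inconsistent, which is why you need your own number.

Such cells remain Tomato⁺ after shedding CD93, although they are still naive. Your panel would accept them, and their proteins would swamp the lysate.

On the day, dump CD3⁺ and CD138⁺ cells and take live CD19⁺B220⁺CD43⁻CD38⁺ singlets through your existing gates. From there, collect only IgM⁻IgD⁻ cells, preferably IgG⁺ or IgA⁺. An optional second tube can receive non-marginal-zone IgM⁺ cells positive for CD73, CD80 or PD-L2. You will miss memory cells without those markers, and should say so.

Meet the facility's requirement by combining donors. Save an aliquot to confirm enrichment, comparing how many JH4 intron sequences carry mutations against unlabeled naive and germinal center samples.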